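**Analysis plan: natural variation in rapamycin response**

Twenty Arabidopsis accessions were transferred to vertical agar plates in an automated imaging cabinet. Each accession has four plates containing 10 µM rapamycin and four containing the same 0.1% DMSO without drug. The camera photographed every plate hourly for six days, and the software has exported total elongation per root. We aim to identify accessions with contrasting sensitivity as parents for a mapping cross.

**Rationale.** We will return to the images before ranking anything. On solid medium, inhibition at this dose can end within one or two days, possibly because the compound precipitates. Total elongation then understates the response and compresses differences among accessions. Arithmetically, 30% inhibition for two days out of six looks like 10%, or less if roots speed up with age. Evidence for fading is narrow, so our own time courses will decide the analysis.

**Daily response.** We will locate each tip at transfer and every 24 hours, then trace the root between successive positions. For every accession and day:

R = mean increment on rapamycin / mean increment of that accession on DMSO

Cumulative lengths will not be used, since they carry an early deficit into later days. We will plot R against day, with uncertainty estimated from replicate plates.

**Comparison window.** One window will apply to all accessions, fixed from a pilot or the reference accession before contrasts are examined. If R returns towards 1, we will use the early inhibited period, provisionally 0–48 hours, and report recovery time separately. If R falls to a plateau, we will use the plateau or total growth.

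**Test.** Log growth within the window will be modelled on accession, treatment and their interaction, with plate as a random effect. The interaction tests for unequal proportional inhibition. Full curves will accompany it.

**Quality checks.** We will confirm that plates were fresh and stored in darkness, and inspect each day's images for precipitate.

**Follow-up.** Candidate parents will be retested alongside the stable TOR inhibitor AZD-8055. Recovery confined to rapamycin will suggest a compound problem and will not be scored as resistance. We will not raise the rapamycin dose, which may only add precipitate. Claims of altered TOR sensitivity will require comparing the concentrations that halve growth in a 0.03–10 µM AZD-8055 series. Questions about FKBP12 will still require rapamycin.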